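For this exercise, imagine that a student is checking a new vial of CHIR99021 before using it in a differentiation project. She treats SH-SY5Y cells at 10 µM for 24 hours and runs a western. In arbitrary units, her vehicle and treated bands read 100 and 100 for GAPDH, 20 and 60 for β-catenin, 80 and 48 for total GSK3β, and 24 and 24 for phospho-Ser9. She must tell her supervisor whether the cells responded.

**1. Which two mistakes would a quick reading produce?**

It would reject the experiment for unequal GSK3β, or claim a gain in phosphorylated protein from the phospho/total ratio. Both assume that an inhibitor leaves its target's abundance alone. CHIR99021 can decrease GSK3β protein under these conditions, so loading must be judged from GAPDH.

**2. How should she calculate the changes?**

She should take each band over GAPDH and divide the treated result by the vehicle result. This gives 0.60/0.20 = 3 for β-catenin, 0.48/0.80 = 0.6 for total GSK3β, and 0.24/0.24 = 1 for phospho-Ser9. Phospho/total therefore increases about 1.7-fold, entirely because its denominator shrank. She should present it only with both components.

**3. What should she tell her supervisor?**

Higher β-catenin with steady loading fits a response, and the weaker GSK3β is acceptable. Flat phospho-Ser9 is no objection, since inhibition does not depend on it. A formal pass needs a β-catenin limit beyond vehicle variability, drawn from independent pilots and ideally backed by a Wnt reporter. These practice numbers do not represent typical effect sizes.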